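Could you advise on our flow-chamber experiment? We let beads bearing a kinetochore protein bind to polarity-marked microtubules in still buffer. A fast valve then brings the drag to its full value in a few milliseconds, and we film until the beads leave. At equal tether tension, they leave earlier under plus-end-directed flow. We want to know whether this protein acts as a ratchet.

First replace the valve opening with a gradual pressure increase. A sudden tug may change how a bond fails, producing a directional difference that gentle loading would not show. Whether your protein does this needs testing, since the precedent is one dynein fragment.

1. Using the same bead batch, increase tether tension from zero at 5–6 pN/s in each direction.
2. Divide the detachments in each force bin by the total time attached beads spent in that bin.
3. Plot these rates against the valve rates, one direction at a time.

If the preference vanishes, describe it as protocol dependent and withhold the ratchet claim.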